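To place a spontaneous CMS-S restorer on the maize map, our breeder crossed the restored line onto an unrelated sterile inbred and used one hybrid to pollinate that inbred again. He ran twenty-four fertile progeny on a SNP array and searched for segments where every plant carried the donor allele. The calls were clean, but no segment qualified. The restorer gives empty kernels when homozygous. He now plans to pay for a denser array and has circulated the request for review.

He should reanalyze the existing genotypes before buying more. His search assumes that every fertile plant received the same restorer. Yet disabling any of numerous genes can rescue CMS-S pollen, and a grain with a new mutation functions while its unrestored neighbors abort. The resulting plant is fertile and may carry no donor DNA near the target. Extra markers would only confirm that absence.

I recommend the following procedure.

1. Set a tolerance. With independent exceptions at rate e, the chance that at least one spoils his search is 1 − (1 − e)^24. For a trial value of 0.05, that is about 70%. Choose the smallest k for which the binomial probability of k or fewer exceptions exceeds 95%. Here k is three, so he should retain segments with donor alleles in at least twenty-one plants. Unlinked segments should appear in only about twelve. Evidence on e is thin, and he should update it from his own families.

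2. Rank the segments and identify the plants that disagree. Check their parentage, because a new restorer is inherited, and a whole branch of noncarriers in later generations may reflect one mutation.

3. Type a larger family with PCR markers across the best segment, and confirm each noncarrier from fresh tissue.

4. Cross those noncarriers with CMS-S plants heterozygous for the original restorer. If the kernels are normal, the restorers are nonallelic, and that plant should be excluded from the mapping. If about half are empty, they are allelic, and the plant does count against the segment. Any plant that alone defines an interval boundary deserves this test too.

5. Narrow the interval by pollinating carriers with a normal-cytoplasm nonrestorer and scoring recombinant offspring for about half starch-filled pollen.

6. Establish the gene with independent alleles that both restore fertility and fail to complement the empty-kernel trait.

A denser array may help once he has a region and informative recombinants within it.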